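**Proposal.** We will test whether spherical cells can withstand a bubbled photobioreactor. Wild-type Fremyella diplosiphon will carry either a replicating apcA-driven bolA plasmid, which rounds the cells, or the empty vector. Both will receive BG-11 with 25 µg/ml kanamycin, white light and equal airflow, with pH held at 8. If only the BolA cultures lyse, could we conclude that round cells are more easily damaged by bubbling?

**Review.** One might first suspect a pH shift from aeration, but you hold pH constant.

However, equal selection need not be an equal burden when just one plasmid encodes something harmful in quantity. More antibiotic probably shifts a population toward higher copy number, which costs little with an empty vector but can make an expressed gene lethal. Here that gene is bolA, and 25 µg/ml is enough to lyse its carrier without any help from bubbles. You would be blaming mechanical weakness for a loss caused by the medium.

This strain sustains only about 3.5 µg/ml, against the empty vector's 50. Move both to 3.5, with backups near 2, and first establish them in unbubbled flasks. Initial growth can exaggerate tolerance roughly fourfold, so require several subcultures with no blue or pink pigment in the supernatant of a pelleted sample. Confirm plasmid retention, elevated BolA and round cells, and then compare bubbled with unbubbled cultures at that dose.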